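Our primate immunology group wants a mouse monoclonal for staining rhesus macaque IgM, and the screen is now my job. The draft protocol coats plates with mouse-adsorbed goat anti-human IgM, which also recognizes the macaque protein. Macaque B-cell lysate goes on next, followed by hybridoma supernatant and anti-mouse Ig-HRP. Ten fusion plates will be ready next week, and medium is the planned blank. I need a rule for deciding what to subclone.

A coat that recognizes both human and macaque μ chains may recognize mouse μ too. Mouse Ig adsorbents are mostly IgG, so they probably leave that activity behind. Every IgM secretor could then light up, whatever its specificity. Medium blanks and IgG controls would look fine, and adsorbing the conjugate would not help, because it is detecting real mouse antibody.

The main change I need is a second detector that ignores IgM. I will order protein G-HRP and an F(ab')2 version of the capture antibody, since protein G would bind an intact goat IgG coat.

1. I will keep the capture antibody and anti-mouse conjugate cross-adsorbed, and run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate. An IgM signal that requires the coat but no lysate means cross-capture.
2. I will screen every supernatant with protein G-HRP on F(ab')2 plates. An Fcγ-specific anti-mouse conjugate should also serve if it passes the same controls.
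3. I will run anti-mouse Ig alongside, because protein G may miss weak IgG hits.
4. I will isotype the hits and repeat them without lysate. Those that need lysate and score with both detectors are my IgG candidates. For those seen only with anti-mouse Ig, the isotype separates possibly cross-captured IgM from weakly detected IgG.
5. If we want IgM-class clones, I will test them on directly coated macaque IgM, since the sandwich retains binders and nonbinders alike.
6. I will accept the revised assay only if irrelevant mouse IgM reads at background while a known mouse IgG against human IgM stays positive on captured human IgM.
7. I will confirm candidates on purified macaque IgM and on IgM-positive and IgM-negative cells, because a co-captured protein could also explain lysate dependence.

The evidence for this artifact is limited and qualitative, and antisera differ, so each new lot gets step 1.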